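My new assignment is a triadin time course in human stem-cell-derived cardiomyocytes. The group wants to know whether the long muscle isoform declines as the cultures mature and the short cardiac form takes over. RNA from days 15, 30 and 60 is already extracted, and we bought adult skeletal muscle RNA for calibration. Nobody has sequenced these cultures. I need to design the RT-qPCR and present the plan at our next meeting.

Before picking exons, I need to mark where the antisense lncRNA starts within TRDN. In mouse heart, that promoter also sends out a sense transcript, which attaches an unannotated first exon to the host's remaining exons. If our cells do likewise, a 3′ assay could stay level, or even climb, while the long mRNA falls. Strand-specific reverse transcription would copy both. Mouse evidence doesn't settle the human case, but without sequencing data I should assume the downstream exons are shared.

My forward primer therefore goes in a host exon upstream of the antisense promoter. I'll put the reverse primer in a host exon beyond it, making sure the product requires a splice absent from the cardiac form. An internally started sense RNA will have no site for the forward primer. I'll find these positions in the human annotation, since mouse exon numbers may not transfer.

At each age I'll calculate Q = E^(muscle Cq − culture Cq), using the measured amplification factor E, and normalise to reference genes. Running a distal pair alongside will test my assumption: a much greater distal Q would justify 5′ RACE. Any claim about full-length TRISK95 must wait for long reads or a western blot.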